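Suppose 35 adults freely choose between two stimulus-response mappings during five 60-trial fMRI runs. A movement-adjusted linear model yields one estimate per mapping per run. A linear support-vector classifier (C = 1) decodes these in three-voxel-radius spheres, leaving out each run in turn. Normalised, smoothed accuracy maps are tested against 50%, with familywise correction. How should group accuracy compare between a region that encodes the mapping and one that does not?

Free choice means that participants may use one mapping more often, which could let a classifier beat 50% by favouring the commoner class. Here, though, it receives one estimate per mapping per run, so every fold trains on four examples of each and tests on one of each. Always choosing the same mapping scores exactly 50%. Moderately unequal trial counts make one estimate noisier, but with roughly 30 trials per mapping they should mainly cost a little sensitivity. Holding out whole runs also keeps training and test noise essentially independent.

Where voxel patterns differ consistently between mappings, the learned boundary will generalise to the held-out run. Elsewhere, individual accuracies will scatter widely, since each rests on ten predictions, but averaging across 35 people will bring them close to chance.

Group accuracy should therefore be above 50% in the encoding region, probably by a modest margin, and survive familywise correction if the signal is strong enough. The non-encoding region should remain at about 50%, with no significant cluster.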